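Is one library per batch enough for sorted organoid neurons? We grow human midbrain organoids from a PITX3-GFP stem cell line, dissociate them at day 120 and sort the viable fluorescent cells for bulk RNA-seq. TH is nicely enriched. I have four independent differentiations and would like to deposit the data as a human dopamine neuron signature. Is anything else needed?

One library per differentiation is reasonable, but first establish which cells go into it. In adult mouse midbrain, Pitx3 also marks neurons with little dopamine transporter, about half of them non-dopaminergic. Dissociation and sorting can lift this transporter-low group from roughly one labelled cell in ten to more than one in two. The mouse evidence is limited and may not carry over to organoids, so measure it. Bulk TH enrichment cannot reveal such mixing.

Score GFP, TH and SLC6A3 cell by cell in sections of intact day-120 organoids and in a sorted aliquot. For each group, calculate relative recovery as [s/(1−s)]/[t/(1−t)], with s its share of green cells after sorting and t its share in sections.

Then add an identity requirement beyond GFP. With your line, index-sort, sequence single cells and sum counts per differentiation from clusters co-expressing TH, SLC18A2 and SLC6A3. Report TH-positive, transporter-low clusters separately, since they may include immature dopamine neurons. Weight subtypes by their section abundances if the signature should represent the organoid. Deposit any GFP-only libraries as "PITX3-expressing cells".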